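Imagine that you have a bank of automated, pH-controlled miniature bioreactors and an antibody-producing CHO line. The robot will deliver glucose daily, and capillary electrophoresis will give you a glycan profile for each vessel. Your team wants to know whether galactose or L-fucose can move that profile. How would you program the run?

Most people would add one slug of sugar and leave the glucose alone. But in plates, both sugars can look idle that way and still work when they replace much of the glucose feed. Nobody knows whether ratio, dose or timing is responsible. Labs get differing results, and replacement's advantage isn't established in reactors, so test it. Program replicate vessels for glucose alone, the slug, and feeds with a substantial share of glucose swapped gram for gram. Measure titer, because high fucose lowers it. Drop a sugar only if both regimens fail.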